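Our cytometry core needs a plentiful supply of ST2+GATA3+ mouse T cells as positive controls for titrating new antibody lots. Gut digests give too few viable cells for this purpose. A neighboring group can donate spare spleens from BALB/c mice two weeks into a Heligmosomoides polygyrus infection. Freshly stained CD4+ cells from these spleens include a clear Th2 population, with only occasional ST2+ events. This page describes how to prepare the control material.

1. Plate total CD4+ cells at 0.5 million/mL, because ST2-negative Th2 cells can acquire the receptor.
2. Withhold the customary anti-CD3/CD28. These cells were primed in the mouse, and reactivation cuts both the percentage and count of positives, even alongside IL-33.
3. Supply 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, which induce the tissue-like state without IL-4 or anti-IFN-γ.
4. For larger batches, include both TSLP and IL-25 at 25 ng/mL, as either alone adds nothing.
5. Stain on day five beside an IL-2-only well to verify induction in these donors.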